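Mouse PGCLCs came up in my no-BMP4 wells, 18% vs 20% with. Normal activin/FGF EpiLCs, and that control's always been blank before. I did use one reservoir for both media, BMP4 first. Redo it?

Yes, redo it with separate reservoirs. BMP4 reaching the control wells is much the likeliest explanation, given that this control has always been blank. At the usual 500 ng/ml, 200 µl left behind in 5 ml gives about 20 ng/ml, which could induce some cells. Still, 18% against 20% is a lot for residue alone, so I'd consider these in order:

1. The control medium received BMP4, through the reservoir, shared tips or a mix-up during preparation. Make fresh base medium, set aside the control portion before opening the BMP4, and plate the controls first with fresh tips.
2. The cells in the gate aren't PGCLCs. Residual naive cells can express Stella reporters and SSEA1, while dying cells autofluoresce. Reopen the files with strict live and singlet gates, and check that the population sits where your usual PGCLCs do. If you have spare aggregates, look for BLIMP1 and AP2γ together. If naive cells persist, check your activin and FGF, and wash out the 2i/LIF thoroughly.
3. A shared stock contains BMP4, or the cells are supplying their own BMP signal. This is less likely with standard EpiLCs, and only worth pursuing if a clean repeat is still positive.

You can separate these in one run from a single EpiLC batch. Set up your normal BMP4 condition, a freshly made no-BMP4 control, and that control with LDN193189 at about 500 nM. If any of the suspect control medium remains, give it a few wells too.

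A blank fresh control means it was a preparation problem and you can carry on. If it's positive but LDN abolishes the population, there is real BMP signalling, so replace the shared supplements and then try a fresh vial of cells. If the population survives LDN, suspect cell identity or gating.

The BMP4 wells were dispensed first, so their cells are probably fine for pilot work, but don't use this run as evidence about BMP dependence.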